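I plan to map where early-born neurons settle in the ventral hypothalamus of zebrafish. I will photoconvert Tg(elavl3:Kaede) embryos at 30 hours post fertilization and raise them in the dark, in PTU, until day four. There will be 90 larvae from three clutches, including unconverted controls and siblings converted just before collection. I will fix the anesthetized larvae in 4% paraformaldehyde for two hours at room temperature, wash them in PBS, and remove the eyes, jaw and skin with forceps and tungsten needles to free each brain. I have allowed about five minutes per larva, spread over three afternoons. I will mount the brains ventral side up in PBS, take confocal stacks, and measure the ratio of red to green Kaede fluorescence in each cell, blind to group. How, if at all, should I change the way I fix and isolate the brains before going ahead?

The red to green ratio only records birth date if no more Kaede converts after 30 hours. Raising the larvae in the dark protects that record until day four, but I then plan to put each one under a bright, focused lamp for five minutes. That is harmless in an ordinary dissection for antibody staining. Kaede, however, converts through a light-driven reaction within the protein itself, so I should expect it to remain convertible after fixation.

Any violet or near-ultraviolet light from the lamp could therefore turn late-born neurons partly red. With PTU there is little pigment to shield them, and removing the jaw exposes the very surface I want to measure. Difficult dissections would get longer exposures, and superficial cells could get more light than deep ones, which might look like a real settlement pattern. Blinding would not prevent this. My unconverted controls would reveal it, but perhaps only after all the brains were dissected. I am confident of the mechanism, though the size of the effect depends on the lamp, and a white LED may do much less than an unfiltered halogen or daylight.

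Fixation worries me less. Two hours in paraformaldehyde should leave usable fluorescence in both forms, and mounting in PBS avoids solvent damage. The two colors may dim unequally, but my unconverted and freshly converted siblings go through the same treatment and will anchor the scale. Tearing the hypothalamus as the jaw comes away is possible, but that damage should be visible, and ventral access is worth the risk. Ninety dissections come to two and a half hours per afternoon, which is manageable and gives me no reason to alter the method.

I will keep the fixation and dissection as planned and change the lighting. I will work with an amber long-pass filter over the lamp, blocking everything below about 500 nm, and keep the samples covered from anesthesia through mounting. Before committing the main batch, I will dissect a few unconverted larvae under that filter for the full five minutes and compare them with fixed siblings kept dark. If their red signal stays at background, I will go ahead.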